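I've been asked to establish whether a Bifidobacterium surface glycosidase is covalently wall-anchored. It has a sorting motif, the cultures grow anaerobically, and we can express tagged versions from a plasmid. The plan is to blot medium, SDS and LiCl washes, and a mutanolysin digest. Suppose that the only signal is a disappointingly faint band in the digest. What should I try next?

My instinct is to digest longer and load more. But I would still be deducing attachment from the fact that two things are harvested together, and a harvest includes bystanders. People selecting antibody-like proteins on cell layers meet this when clones bound to the surrounding matrix come up as cell binders. Greater recovery can't tell them which kind they have.

My bystander would be glycosidase caught in the wall without a bond. A stronger band could simply make me more confident of a false anchor. In enterococci lacking every sortase, a protein can stay out of the medium, defy both washes and still appear after mutanolysin. I don't know that bifidobacteria do this, but I have reason to check.

However bright I make it, that pattern says only "tightly associated". So I'll make a sorting-motif mutant next, confirm comparable expression, and run it beside the original at equal cell equivalents. I'll keep both 0.5% SDS and 1 M LiCl, since they release different proteins. A shift into the medium or washes would support motif-dependent anchoring. If nothing moves, I'll test purified walls after boiling in SDS, and look for the peptidoglycan-linked peptide by mass spectrometry.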